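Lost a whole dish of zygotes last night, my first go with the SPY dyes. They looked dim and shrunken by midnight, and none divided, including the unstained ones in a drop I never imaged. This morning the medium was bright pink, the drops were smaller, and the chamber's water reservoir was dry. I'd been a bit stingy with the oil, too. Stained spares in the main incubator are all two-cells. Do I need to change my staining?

No, keep your staining as it is. The unstained, unimaged embryos died too, while the stained spares divided, which points squarely at the stage chamber. The dry reservoir and thin oil let the drops evaporate, and the concentrated medium shrank the embryos. Bright pink medium also means it went alkaline, so the CO2 supply may have failed as well.

Before the next run:

1. Restore the humidity. Fill the reservoir and any gas humidifier with sterile water, and seat the lid properly. Check the gas flow against the manufacturer's setting, since too much dries a chamber quickly.

2. Cover the drops completely. Use about 3 to 4 ml of embryo-tested oil in a 35 mm dish, with drops of 20 µl or more, and add it as soon as you make them.

3. Check that 5 to 6% CO2 actually reaches the dish. Look for an empty cylinder, closed valve, loose tubing or open port. Equilibrate the dish in the main incubator for at least four hours, then move it across quickly.

4. Measure the temperature in a dummy drop. Aim for 37 °C, since an overheating stage would also speed evaporation.

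Then run an embryo-free dish overnight, with a matching one in the main incubator. Look at the color as soon as you open the chamber, because medium turns pink in room air anyway. Smaller drops mean it is still drying, while full-sized but pinker drops mean inadequate CO2. If both dishes match, try a few spare zygotes and expect two-cells by morning. If the chamber can't hold its conditions, keep the embryos in the main incubator and image only the few hours around division.

The dimness isn't worth chasing in dying embryos, so judge the signal on healthy ones. Your two-cell spares are handy for setting exposure today. On the real run, include the unstained, unimaged drop again, and check the reservoir just before you leave.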